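It is easy to call a clinical Candida yeast isolate harmless when it leaves cultured human cells intact. Yet in serum-free DMEM, a medium chosen for those cells, most vaginal isolates barely form their damaging filaments. The unusually filamentous reference strain still does. A control can thus succeed under conditions that silence the test subjects.

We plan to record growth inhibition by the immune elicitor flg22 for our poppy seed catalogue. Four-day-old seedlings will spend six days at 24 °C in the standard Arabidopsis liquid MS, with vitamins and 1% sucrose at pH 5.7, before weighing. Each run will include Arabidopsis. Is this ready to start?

The medium and its control come as an established pair, and organisms with other needs may underperform without that control ever failing. Our MS corresponds to DMEM and Arabidopsis to the reference yeast, so responsive poppies could be catalogued as insensitive.

Limited evidence indicates that 1% sucrose can mask inhibition in poppy, perhaps by compensating for the cost of defence. Amend the plan first.

1. Use 500 µL of sucrose-free liquid MS per well, with 5 µM flg22 or water.
2. In a pilot, run 1% sucrose alongside, matching MS strength and medium replacement.
3. Weigh at least eight seedlings per treatment, and repeat independently.
4. Record any insensitivity that disappears without sugar as medium-dependent.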